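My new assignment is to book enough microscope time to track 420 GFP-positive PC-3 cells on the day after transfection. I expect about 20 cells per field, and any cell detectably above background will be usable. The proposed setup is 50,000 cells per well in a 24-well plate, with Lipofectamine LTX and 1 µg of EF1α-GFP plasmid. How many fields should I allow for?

First I should drop the plasmid to 0.1 µg per well while keeping the full 2.75 µL of LTX. In this strongly DNA-responsive line, that takes the green fraction from roughly 40% to 70%, so the proposed dose would waste microscope time. I will skip carrier DNA, which might cancel the gain. Each field should then offer about 14 usable cells instead of eight, and 420 divided by 14 is 30. I will transfect at the lower dose and book time for 30 fields plus a few spares.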